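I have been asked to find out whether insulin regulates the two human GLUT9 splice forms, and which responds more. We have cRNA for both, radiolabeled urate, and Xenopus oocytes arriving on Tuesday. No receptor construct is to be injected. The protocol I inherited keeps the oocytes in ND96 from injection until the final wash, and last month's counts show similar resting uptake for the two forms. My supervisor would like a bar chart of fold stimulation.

With no receptor injected, everything depends on the oocyte's own, and ND96 contains 2 mM K⁺. Even that little can hide a severalfold insulin response and reverse the apparent order of the isoforms. More replicates would only reproduce the error.

So I will replace the KCl with NaCl, making 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Expression can stay in ND96, but I will rinse into the new medium for both treatment and uptake. I will start with 30 minutes of insulin, from 50 nM to 1 μM, then 60 minutes of uptake at 25°C, checking that stimulated uptake stays linear. ND96 will run alongside, and each buffer gets its own untreated and water-injected groups.

That bar chart needs a second panel. Last month's matching baselines may separate without K⁺, and the form with the lower baseline would show a larger fold change for the same added transport. After subtracting background, I will plot both S/B and S − B, where B is basal and S is stimulated uptake, and label each with its buffer.

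What would make me trust the result? Phospho-Akt and phospho-ERK must rise before I accept a negative. LY294002 at 50 μM should nearly eliminate stimulation by blocking PI3K, and it needs an inhibitor-only group because it lowers basal uptake too. I will also include OAT10 as a responder and URAT1 as a nonresponder, both preloaded with their counter-anions.

I can claim only a capacity to respond, since no kidney works without K⁺. Sizes and rankings may differ in vivo, and uptake will not tell me about efflux. Stronger signaling is the likely explanation, but voltage and direct K⁺ effects on GLUT9 have not been excluded. Comparing phospho-Akt and membrane potential between buffers would help me sort that out.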